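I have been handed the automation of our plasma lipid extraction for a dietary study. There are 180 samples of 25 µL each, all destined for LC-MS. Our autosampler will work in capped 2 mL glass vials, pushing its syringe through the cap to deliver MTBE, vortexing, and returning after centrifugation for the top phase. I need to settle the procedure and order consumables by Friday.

Ordinarily I would order PTFE/silicone septa, but their protective film will crack under this many punctures. Every vortex would then rinse bare silicone with MTBE and load my extracts with polysiloxanes. Pre-slit versions probably would not help, as the slit already exposes silicone.

So my main decision is to buy unbacked PTFE discs, which should leave around a hundredth of that background or less. With them I need a style 5 needle, conical with a side port, because a blunt one occasionally punches out fragments. The holes will stay open, so I will keep the queue short and the tray near 4°C.

After adding labeled standards, I will bring each sample to 800 µL in 50% methanol, add 750 µL of MTBE, vortex, centrifuge and collect about 520 µL. A second round with 600 µL of pure MTBE should yield about 860 µL, leaving roughly 100 µL above the interface.

Suppliers may differ, so I will first check fully processed blanks for peaks 74.019 Da apart and weigh pierced vials across my longest wait.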